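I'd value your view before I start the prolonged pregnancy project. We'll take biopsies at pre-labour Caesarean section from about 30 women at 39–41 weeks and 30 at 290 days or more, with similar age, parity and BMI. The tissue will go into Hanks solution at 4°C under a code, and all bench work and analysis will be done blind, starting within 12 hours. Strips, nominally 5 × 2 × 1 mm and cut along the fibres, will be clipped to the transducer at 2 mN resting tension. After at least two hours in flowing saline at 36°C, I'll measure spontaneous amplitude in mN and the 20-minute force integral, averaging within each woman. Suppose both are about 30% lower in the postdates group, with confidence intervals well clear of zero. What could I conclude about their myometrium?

You could conclude that myometrium from women with prolonged pregnancy contracts less strongly in vitro, under these conditions, than myometrium from comparable women at term.

Since you're reporting raw mN, I do wonder about strip size, because force rises roughly with cross-sectional area. But to explain your result, the postdates strips would have to be about 30% smaller in cross-section on average. You're cutting everything to the same dimensions without knowing the group, so thick and thin strips should fall on both sides. Across 30 women per group, that is scatter your confidence intervals already include, and I wouldn't doubt the difference because of it.

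The groups are also similar in age, parity and BMI, neither has laboured, and the tissue is handled identically. Amplitude and integral falling by the same proportion suggests that weaker contractions account for most of the drop in total activity. That would fit with reduced contractility contributing to prolonged pregnancy, although sampling at delivery can't tell you whether the weakness preceded the delay.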